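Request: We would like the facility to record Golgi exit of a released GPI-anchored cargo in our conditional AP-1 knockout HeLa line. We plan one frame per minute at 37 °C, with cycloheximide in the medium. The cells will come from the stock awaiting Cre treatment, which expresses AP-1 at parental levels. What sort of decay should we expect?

Reply: Fresh synthesis could prop up the signal, but your cycloheximide prevents that. A knockout paired with a simple outcome measurement also raises the possibility that a second route will cover for the first. When AP-1 is lost, microtubule-dependent tubules carry apparently unsorted cargo away, and normal Golgi fading conceals the defect.

That concealment requires a disabled route, however. Your cells have not received Cre and still make their usual AP-1, so there is no loss to conceal.

We will run the standard recording, draw the mask from a Golgi marker, and fit an exponential from the fluorescence peak. Expect a time constant of roughly ten minutes, which you can report as this line's ordinary exit kinetics.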